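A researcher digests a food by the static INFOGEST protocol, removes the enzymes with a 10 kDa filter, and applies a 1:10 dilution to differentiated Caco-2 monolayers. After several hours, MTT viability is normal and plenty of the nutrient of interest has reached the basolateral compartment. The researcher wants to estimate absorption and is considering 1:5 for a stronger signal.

**What would a hasty estimate get wrong?** It could count leakage as absorption, because 10 kDa filtrates can sharply lower transepithelial electrical resistance (TEER) despite normal MTT.

**What should change?** Filter at 3 kDa and start at 1:10. Measure TEER immediately before and after exposure. The treated after/before ratio must reach 80% of the medium-only ratio, and viability must reach 80% of control.

**Is 1:5 acceptable?** That depends on the food. Results also vary between laboratories, so test each food, dilution, and exposure time on your own monolayers.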